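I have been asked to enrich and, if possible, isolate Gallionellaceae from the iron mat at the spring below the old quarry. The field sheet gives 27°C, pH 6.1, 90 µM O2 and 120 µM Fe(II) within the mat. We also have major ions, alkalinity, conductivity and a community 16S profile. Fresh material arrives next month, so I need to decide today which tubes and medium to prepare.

Use liquid medium over a slanted FeS plug with an FeS-free shelf beside it, and match the spring's chemistry at that shelf. The shelf matters most because my cells will sink with their oxides. A flat plug would collect them where oxygen is nearly zero. A semisolid overlay would hold them at far less oxygen and iron than this mat has, and might feed heterotrophs.

1. I will match the spring's Na, K, Mg and Ca and check conductivity, since generic medium tends to enrich less well. I will include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals, then set pH and alkalinity with bicarbonate and CO2 after autoclaving.
2. Each 10 mL screw-cap tube gets 1–2 mL of sterile medium with 0.5% agarose, left for 30 minutes to set.
3. I will mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. With the tube tilted about 45°, I will let 0.5–0.8 mL set on one side, keeping part of the base bare.
4. Next comes 4 mL of agarose-free medium. I will leave air above it, because oxygen declines with depth and a headspace at field levels would probably starve the shelf.
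5. For two weeks I will follow uninoculated tubes, measuring shelf O2 by microelectrode and Fe(II) colorimetrically. I expect roughly 70–80 and 40–150 µM respectively, and will try changing plug size or liquid depth to approach my targets.
6. I will add 100 µL of 10^-4 to 10^-6 mat dilutions and incubate in darkness at 27°C for 14 days.
7. I will harvest shelf precipitates and measure the ratio of Gallionellaceae to total bacterial 16S copies by qPCR. This ranks tubes but is not a cell fraction. The most dilute may be best.
8. The best tube goes through three or four dilution series to 10^-7, followed by a purity check.

Experience with this design comes from few sites, and it can miss the commonest lineage, so I will check my isolates against our field profile.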